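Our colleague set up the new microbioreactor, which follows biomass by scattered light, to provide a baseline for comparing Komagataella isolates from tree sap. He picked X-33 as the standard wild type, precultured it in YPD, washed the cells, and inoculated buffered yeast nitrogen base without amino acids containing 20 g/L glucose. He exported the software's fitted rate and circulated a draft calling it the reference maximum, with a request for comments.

The fit may be sound, but the strain and medium do not support that description. X-33 carries a weakened histidine biosynthesis enzyme, His4 C557G. It passes as His+ on plates while growing slowly without histidine. Washing it into this medium removed its outside supply, so ordinary isolates could look unusually fast beside it. We recommend the following revisions, of which the first two matter most.

First, make Y-11430 (CBS7435) the reference. It is the unmutagenized ancestor, whereas X-33 came through GS115 and has more than 70 other mutations and a changed cell wall.

Second, if X-33 stays in the panel, give it filter-sterilized L-histidine from the preculture onward. Using the same supplemented defined medium for the preculture and the wells also avoids the abrupt shift from YPD.

Third, match the amount to the sugar. His 20 g/L glucose should yield around 10 g/L of dry cells. With a typical yeast requirement of 10–15 mg per gram, that calls for 100–150 mg/L. The familiar 40 mg/L could run out partway through.

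Fourth, fill replicate wells with 0, 150 and 300 mg/L for both strains. Record at least hourly, subtract the blank, and stay within the range where scatter is proportional to biomass. Take µ as the slope of the signal's natural logarithm against time during exponential growth, so that lag is not mistaken for slowness. How much X-33 loses is not known precisely, and he should compute 1 − µ(without)/µ(with) for his own setup.

Fifth, adopt 150 mg/L only if 300 mg/L gives no higher rate, and otherwise test a further doubling. Expect little change in Y-11430. If X-33 still trails it, the other mutations are a likely reason.

Last, print the strain and histidine concentration beside every rate. The defect is known for the X-33 lineage and should not be assumed in the sap isolates, which he can check with and without histidine.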